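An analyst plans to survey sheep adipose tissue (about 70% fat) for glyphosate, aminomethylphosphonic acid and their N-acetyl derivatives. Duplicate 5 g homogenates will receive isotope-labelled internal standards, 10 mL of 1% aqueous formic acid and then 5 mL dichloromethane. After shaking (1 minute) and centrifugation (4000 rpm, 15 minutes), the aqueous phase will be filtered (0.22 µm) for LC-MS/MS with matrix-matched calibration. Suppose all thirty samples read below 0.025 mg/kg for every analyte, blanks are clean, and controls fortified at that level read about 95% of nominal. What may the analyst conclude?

A set of negative results is informative only if residues in the tissue would have reached the detector. Loss into the fat or dichloromethane is the first possibility, but all four analytes are very polar and remain ionised in dilute formic acid, so they strongly favour water. The dichloromethane takes up the roughly 3.5 g of lipid and forms the lower layer, leaving the analytes in the aqueous phase above.

A subtler concern is that fortified analyte and labelled standards are added from outside, so good recovery does not prove release of residues acquired in life. Sheep fat is firm, and one minute is a short extraction. However, these compounds reside in the tissue's small aqueous fraction and are not stored within lipid droplets or extensively bound. Homogenisation disrupts that structure, dichloromethane softens and dissolves the fat, and the extractant greatly exceeds the tissue water. Provided the homogenate disperses, any shortfall should be modest and would matter only for residues already close to the limit.

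The 95% figure is also corrected by the internal standards, so it could conceal absolute losses or ion suppression. Those effects apply equally to the samples, and successful measurement of controls at 0.025 mg/kg demonstrates adequate sensitivity at exactly the level being reported.

The analyst may conclude that none of the thirty samples contained glyphosate, aminomethylphosphonic acid or either N-acetyl derivative at or above 0.025 mg/kg of adipose tissue. The results should be reported as below that limit for each analyte, rather than as zero. This is the expected outcome for compounds that do not accumulate in fat. It does not establish that the sheep were unexposed or that kidney and liver, where residues are more likely, would also be negative.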